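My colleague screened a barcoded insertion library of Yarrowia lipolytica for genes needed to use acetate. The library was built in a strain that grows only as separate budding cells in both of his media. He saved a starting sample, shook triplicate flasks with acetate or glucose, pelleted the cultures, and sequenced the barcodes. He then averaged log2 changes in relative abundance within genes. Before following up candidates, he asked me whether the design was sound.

Barcode counts like these arise as each mutant multiplies and its descendants spread through the flask. When the culture mixes freely, a mutant's share of the pellet tracks how well it grew.

That link can fail in a fungus growing as mycelium. Hyphae stay connected and fuse, which may let chance differences among germlings dominate the biomass, and replicate scores can be almost uncorrelated. For such a fungus with uninucleate conidia, I would recommend growing the pool on agar and harvesting new conidia, with a matched control medium to filter out sporulation defects.

Although Yarrowia can form filaments, this strain grows only as separate cells in both media. Its descendants remix continually, so the shaken flasks and pellets were appropriate.

He should continue with his scores, log2(final relative abundance / starting relative abundance), and make the routine checks of replicate agreement and known pathway mutants. Genes depleted on acetate relative to both the starting sample and glucose are his candidates. I would retest those with several concordant insertions first.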